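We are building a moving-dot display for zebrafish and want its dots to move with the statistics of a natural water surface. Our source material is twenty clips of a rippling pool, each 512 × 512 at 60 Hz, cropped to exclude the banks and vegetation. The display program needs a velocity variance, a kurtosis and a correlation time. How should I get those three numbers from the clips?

All three depend on avoiding false jumps during tracking. On ripples, a Kanade-Lucas-Tomasi tracker with its default 31-pixel window and three pyramid levels can leap abruptly, most likely onto a similar crest. That raises variance and kurtosis and weakens temporal correlation, so your fish would see jitter the pool never had.

1. Make the window much larger, even though a smaller one sounds more local, and use a single level. Many crests then contribute to each match, and distant lookalikes stay out of reach. Accept the slower run.

```matlab
tracker = vision.PointTracker('NumPyramidLevels', 1, ...
    'BlockSize', [129 129], 'MaxBidirectionalError', 8);
```

2. Leave that last argument at 8 pixels. The 0.25 used for solid objects can eliminate most of your trajectories.

3. Seed minimum-eigenvalue features at each interval's midpoint, then track 32 frames forward and 32 backward to catch short-lived features. Repeat at many midpoints until you have enough complete tracks.

4. Calculate v(t) = x(t+1) − x(t) for each axis. Subtract the mean across all trajectories to obtain u. Removing each track's own mean would create false anticorrelation at long lags.

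5. Check a short clip with windows of 31, 65 and 129, because the recommended values rest on qualitative experience with a few movies. View the overlays, look for isolated velocity spikes and note the surviving fraction. Go smaller only if jumps remain just as rare, and add a level only if real motion outruns the tracker.

6. Compute variance as mean(u²), kurtosis as mean(u⁴)/mean(u²)², and autocorrelation as mean[u(t)u(t+k)]/mean(u²). If your program assumes exponential decay, take the lag where this reaches 1/e and divide by 60 for seconds.

Your display will represent image motion, with the finest detail averaged out. Retaining only complete tracks tends to lower variance and kurtosis, and overlapping windows are dependent, so judge uncertainty across clips.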